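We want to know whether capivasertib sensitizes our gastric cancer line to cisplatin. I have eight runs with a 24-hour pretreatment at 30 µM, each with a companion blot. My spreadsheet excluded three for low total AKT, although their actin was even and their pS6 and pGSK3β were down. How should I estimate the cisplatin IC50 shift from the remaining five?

Those exclusions could bias your estimate, because lengthy treatment with an ATP-competitive inhibitor can itself diminish total AKT. Reassess all eight blots with the IC50 values hidden. Keep evenly loaded runs whose actin-normalized pS6 and pGSK3β fall below matched vehicle by more than control scatter, whether or not AKT declines. Phosphorylated AKT generally climbs but can drop, so take that expectation from pilot blots.

For qualifying runs, average log(IC50 with pretreatment/IC50 with vehicle), calculate its confidence interval, and back-transform. Disclose the revised inclusion rule when you report the shift.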